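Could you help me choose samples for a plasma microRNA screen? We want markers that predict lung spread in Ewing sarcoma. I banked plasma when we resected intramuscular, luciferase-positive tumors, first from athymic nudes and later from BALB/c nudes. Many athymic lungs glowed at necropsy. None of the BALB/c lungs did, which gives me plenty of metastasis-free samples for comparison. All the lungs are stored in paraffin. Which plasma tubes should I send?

A lung glows only when its deposits are large enough to detect. In BALB/c nudes they can remain microscopic, so half or more of your "metastasis-free" mice may have metastases. Your screen could end up merely comparing strains.

Hold the shipment. Cut evenly spaced levels from every block, stain with hematoxylin and eosin, and relabel each tube by histology. Then compare positive with negative mice within each strain, recalculating power from those counts.

This strain effect has not appeared consistently across laboratories, so check it by starting with about ten dark BALB/c lungs.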